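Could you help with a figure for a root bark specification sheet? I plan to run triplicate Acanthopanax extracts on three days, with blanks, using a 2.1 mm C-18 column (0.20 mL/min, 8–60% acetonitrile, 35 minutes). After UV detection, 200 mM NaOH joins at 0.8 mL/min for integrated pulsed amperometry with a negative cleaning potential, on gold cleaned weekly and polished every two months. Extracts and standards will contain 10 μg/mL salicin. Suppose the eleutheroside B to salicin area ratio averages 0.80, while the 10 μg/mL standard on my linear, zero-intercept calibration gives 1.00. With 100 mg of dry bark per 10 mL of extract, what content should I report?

Report 0.80 mg of eleutheroside B per gram of dry bark, which is 0.080% by weight.

Your calibration is linear through zero, and salicin is at the same concentration in extracts and standards. The extract therefore contains (0.80 / 1.00) × 10 μg/mL, or 8.0 μg/mL. In 10 mL, that is 80 μg, and dividing by 100 mg of bark gives 0.80 mg/g.

Acetonitrile can adsorb on gold and suppress its response, so it is reasonable to ask whether sensitivity might drift over the three days. To alter your figure, though, the drift would have to change the eleutheroside B response relative to salicin between standards and samples. Adding 0.8 mL/min of NaOH to 0.20 mL/min of eluent dilutes the acetonitrile fivefold, to 1.6–12% at the electrode. The cleaning potential renews the surface on every pulse cycle, and your routine cleaning and polishing deal with slower buildup. Any remaining overall change in sensitivity affects both glycosides in the same injection and largely cancels in their ratio. Each compound also elutes at the same solvent composition in standards and extracts, so the calibration already includes the effect of the gradient. No correction is needed.

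On the sheet, enter "Eleutheroside B: 0.80 mg/g dry root bark (0.080% w/w), by HPLC with integrated pulsed amperometric detection", together with the standard deviation from your triplicates across the three days.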